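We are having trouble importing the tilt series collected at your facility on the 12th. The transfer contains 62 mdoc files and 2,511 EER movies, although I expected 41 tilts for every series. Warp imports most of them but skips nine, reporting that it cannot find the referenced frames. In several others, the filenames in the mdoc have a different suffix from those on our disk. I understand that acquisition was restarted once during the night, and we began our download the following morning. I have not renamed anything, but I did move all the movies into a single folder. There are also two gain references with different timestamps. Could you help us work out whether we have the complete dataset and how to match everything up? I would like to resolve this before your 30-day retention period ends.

You probably have nearly all the data. Sixty-two series of 41 tilts would give 2,542 movies, so you are 31 short, whereas nine absent series would account for 369. My best guess is a naming mismatch plus a series interrupted by the restart, although an early download or files overwritten during the move could also explain the shortfall.

Please keep the originals unchanged and work through these steps:

1. Send us a file listing with sizes in bytes, the mdocs and the Warp log, so we can compare them with our copy. Anything present only on our side needs transferring again. Identical names in different source folders would suggest overwriting, so download those with the folder structure intact.

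2. Count the ZValue blocks in each mdoc. Fewer than 41 suggests that the series stopped early or the mdoc was copied while still being written. Also look for two mdocs from the same position.

3. Compare the filename in each SubFramePath entry with your movies, listing both unmatched entries and unreferenced movies. If these pair up, the problem is naming. A single folder is otherwise fine for Warp.

4. Match differing suffixes by position, tilt number, angle and acquisition time, then correct copies of the mdocs. A different extension is usually a simple substitution, but a different timestamp or counter may mean a separate exposure. Test one series first, checking that Warp has processed its movies.

5. Send us both gain filenames and timestamps. The earlier probably applies before the restart and the later after it, if it was taken then. To check, sum a few movies from each period with each reference and see which leaves less fixed pattern.

If a movie was never saved, remove its block from the copied mdoc. A series missing a few high tilts is usually still usable. Please send the listing this week, leaving time to transfer files and verify checksums before retention ends.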